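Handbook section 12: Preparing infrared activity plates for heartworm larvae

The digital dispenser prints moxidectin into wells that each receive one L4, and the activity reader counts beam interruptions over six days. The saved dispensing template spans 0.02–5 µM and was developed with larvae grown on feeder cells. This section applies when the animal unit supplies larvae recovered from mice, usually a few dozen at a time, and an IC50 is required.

1. Raise the template's ceiling to at least 100 µM, solubility permitting. Host-reared larvae may respond only at tens of micromolar, far above their stunted cultured counterparts.
2. Print 0.3, 3, 10, 30, 60 and 100 µM, because additional low doses waste worms.
3. Check for precipitate in complete medium and match the vehicle to the highest solvent level, since both can distort readings.
4. Include cultured larvae on the saved template, because the gap is only roughly known and needs measuring on this reader.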